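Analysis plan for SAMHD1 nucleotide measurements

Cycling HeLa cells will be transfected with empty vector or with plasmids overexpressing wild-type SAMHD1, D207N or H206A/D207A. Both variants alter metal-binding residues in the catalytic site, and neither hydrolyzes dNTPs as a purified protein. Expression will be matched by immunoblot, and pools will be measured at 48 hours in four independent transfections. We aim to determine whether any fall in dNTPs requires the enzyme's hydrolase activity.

Cellular dNTP pools can reveal activity that purified-protein assays miss when a mutation disturbs only regulation. Overexpressed D137A, for example, can fall between vector and wild type, although reports conflict and each system needs checking. Both of our variants damage the catalytic site, which cellular conditions would not repair. We will therefore treat them as ordinary null controls. For each dNTP, we will compare them with vector and wild type, reporting confidence intervals across transfections. Depletion by wild type, with both mutants confirmed near vector, will be attributed to hydrolysis.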